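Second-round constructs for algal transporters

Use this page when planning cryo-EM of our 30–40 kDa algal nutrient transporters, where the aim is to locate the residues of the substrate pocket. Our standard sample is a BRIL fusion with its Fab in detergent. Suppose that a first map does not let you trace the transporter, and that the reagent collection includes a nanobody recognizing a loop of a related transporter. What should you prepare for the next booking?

1. Reprocess with local refinement masked on the transporter, because processing alone may help. Go on if it remains untraceable.
2. Put linker redesign aside. In human MTCH2, even designed BRIL fusion leaves the target unbuildable, whereas a relative's loop bound by an enlarged nanobody permits modeling. That makes grafting our default, though its success in algal proteins is unproven.
3. Replace a transporter loop with the relative's nanobody-binding loop. Match position and approximate length so that the epitope is presented similarly, and choose a poorly conserved, mutation-tolerant site to protect function.
4. Adapt the nanobody to bind NabFab, a universal anti-nanobody Fab, because a nanobody alone adds little mass for alignment.
5. Mix chimera, nanobody, NabFab and anti-Fab nanobody overnight at 4°C, starting at a 1:1.5:2:2.5 molar ratio so that the binders are in excess.
6. Assay transport and run size exclusion. A usable graft stays active and coelutes with all three binders, so redesign any that does not.
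7. Freeze the four-component peak of the passing graft for your next booking.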